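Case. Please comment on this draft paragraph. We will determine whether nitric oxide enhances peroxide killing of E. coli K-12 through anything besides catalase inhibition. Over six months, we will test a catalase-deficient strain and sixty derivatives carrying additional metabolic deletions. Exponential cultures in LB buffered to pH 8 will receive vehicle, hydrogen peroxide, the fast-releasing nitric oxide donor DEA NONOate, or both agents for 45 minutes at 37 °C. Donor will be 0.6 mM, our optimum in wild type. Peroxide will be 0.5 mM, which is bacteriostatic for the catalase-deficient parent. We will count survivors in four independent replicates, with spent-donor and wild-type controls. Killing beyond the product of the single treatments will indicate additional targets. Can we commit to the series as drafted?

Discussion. The series depends on 0.6 mM donor, the wild-type optimum, also being an informative dose without catalase. Keeping it constant makes comparison easy, but that optimum was found where catalase inhibition probably supplied much of the benefit. Removing catalase removes that benefit while leaving any opposing action of nitric oxide intact.

Known chemistry supplies such an action. Peroxide kills largely by reacting with ferrous iron near DNA. Nitric oxide can promote this by blocking respiration and leaving more reductant to recycle iron, but it can also bind iron and intercept radicals. At roughly 1.5 molecules per donor, the planned dose releases up to 0.9 mM in total, against only 0.5 mM peroxide. Respiratory inhibition needs far less, so sensitisation could saturate at low doses while protection keeps increasing. The combination might then kill no more than expected even though a second target exists, and sixty derivatives would be screened for changes in an effect that had been masked.

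Against this, oxidation and escape keep free nitric oxide well below the total released, and the dose evidently works in wild type. That success shows only the net effect, however, and probably at a higher peroxide concentration. Masking is therefore a credible risk, although not an established one.

Other objections are weaker. Spent donor covers stable breakdown products, buffering standardises release, and a bacteriostatic peroxide dose leaves ample room to detect killing in the parent. None of the controls would reveal masking, since wild type and spent donor could both behave perfectly while the mutant gave a false negative.

The six months should not be committed as drafted. About a week should first go to titrating donor in the catalase-deficient parent, from roughly 0.006 to 0.6 mM, with 0.5 mM peroxide and matched single treatments for 45 minutes. The series should then use whichever dose gives clear, countable excess killing, and should be held back if none does.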